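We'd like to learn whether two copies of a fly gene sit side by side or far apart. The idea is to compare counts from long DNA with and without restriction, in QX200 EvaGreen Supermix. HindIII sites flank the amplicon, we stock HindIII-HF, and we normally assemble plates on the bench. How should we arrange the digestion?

You'll be drawing a conclusion from whether a treatment changes a reading. In any such design, a treatment that never acted imitates a sample that had nothing to change.

Cutting should raise your count if the copies are neighbours. An idle enzyme would leave both counts alike, and you would wrongly place the copies far apart.

Simply adding HindIII-HF at the bench invites that outcome. In this supermix it leaves DNA largely uncut after 15 minutes at room temperature, though the evidence is limited and the cause unknown. Start with 15 minutes at 37 °C before making droplets. First test both temperatures on a gel, using 5.5 U and about 140 ng of DNA per 22 µL of 1× mix, against uncut and conventionally digested controls. Use a condition that matches the digested smear, and believe an unchanged count only if predigested DNA gives it too.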